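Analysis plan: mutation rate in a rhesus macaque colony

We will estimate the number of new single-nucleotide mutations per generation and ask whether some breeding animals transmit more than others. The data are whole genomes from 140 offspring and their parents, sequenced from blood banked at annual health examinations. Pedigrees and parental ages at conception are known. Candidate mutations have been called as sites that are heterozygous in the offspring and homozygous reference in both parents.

Every unusually large call set will be plotted along the chromosomes before it contributes to any rate. A deletion carried by most of a parent's blood cells hides alleles that the animal still transmits, potentially adding hundreds of false mutations in one region. Allele balance, phasing and resequencing the offspring cannot exclude this, because the offspring truly inherited the variants.

Where calls cluster, we will compare each parent's local ratio of heterozygous to homozygous genotypes with the colony's. A low ratio, together with stray alternate reads in the same parent, will indicate allele loss. Reduced depth will not be required, since loss can be copy-neutral. How often this happens in macaques is uncertain, so doubtful cases will be genotyped in another parental tissue, where the variants should be heterozygous.

We will mask affected regions and compare the remaining counts with the colony's expectation for those parental ages. Affected trios will then be dropped and the age model refitted. Only excesses dispersed across the genome will be investigated as hypermutation.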